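A psychologist would naturally assume that choosing the less valuable of two options means exploring. According to my reading, though, once payoffs reverse, that choice is usually the old routine. Someone who is merely set in their ways earns a high exploration score.

Likewise, a silencing hairpin's apparent strength depends partly on the reporter used to test it. Short target inserts tend to show more silencing than long ones, perhaps through RNA folding. Each readout rewards something nobody meant to measure.

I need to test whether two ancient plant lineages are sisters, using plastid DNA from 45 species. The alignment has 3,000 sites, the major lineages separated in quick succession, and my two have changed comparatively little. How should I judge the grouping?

My candidates share a side trait, and if it boosts support, as habit and short inserts boost those scores, they will look related regardless. Proteins suggest how: the least diverged are probably left together by ancestral states while faster relatives attract each other. I can only suspect such false sisters in DNA.

An insert can be shortened, but I can't reset a rate, so I'll diagnose instead. Without consulting the tree, I'll count unique substitutions at conserved columns and log where 100 random sequences individually land under parsimony. I'll delete their favourite branches and rerank, over about four rounds. If slowness alone picks out my pair, I'll call it unresolved despite high support, and look for shared indels.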